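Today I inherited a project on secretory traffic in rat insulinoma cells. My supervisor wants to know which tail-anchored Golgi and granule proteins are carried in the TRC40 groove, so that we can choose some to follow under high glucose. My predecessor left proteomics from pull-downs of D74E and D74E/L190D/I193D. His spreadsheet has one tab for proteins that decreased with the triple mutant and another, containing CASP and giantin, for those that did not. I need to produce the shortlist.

I cannot throw away the second tab yet. Putting aspartates in a hydrophobic groove drives off typical clients, but the resulting negative patch may suit other anchors. CASP and giantin both carry a histidine in the middle of the membrane span, the feature associated with staying on this mutant.

My first job is to merge the tabs and annotate the anchors. One column will record central histidines, my predictor of retention. I will not extend that rule to lysine or arginine, for which it is untested. Another will hold average Kyte–Doolittle hydropathy, with Sec61β's 2.05 as a loose benchmark for trapping. I am tempted to explain the survivors by alternative targeting pathways, but proteins with such backups also drop off this mutant.

What will really sort the survivors is D74E/L190K/I193K. The repeat needs five samples: vector, wild type, D74E, the aspartate version and the lysine version. I will spin the cytosol in the ultracentrifuge and do the pull-downs free of detergent and crosslinker. Every signal gets divided by its bait and compared with D74E, with increases kept in view. Blots are essential, as even a good client may shift only about twofold by mass spectrometry.

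Proteins released by aspartates go down as conventional groove clients. Those released only by lysines go down as likely charge-sensitive groove clients. Those released by neither, which is what I expect for CASP, go on a separate list for other binding modes, including chaperoning.

For the shortlist, I will look for diffuse immunostaining that digitonin washes away. I will also knock down TRC40 and WRB together and measure protein levels, since being caught does not mean needing the pathway.

I must present the charge model as provisional, because its basis is a few related golgins in human cells with excess bait. Swapping out the histidine and repeating the pull-down will tell me whether it matters here.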